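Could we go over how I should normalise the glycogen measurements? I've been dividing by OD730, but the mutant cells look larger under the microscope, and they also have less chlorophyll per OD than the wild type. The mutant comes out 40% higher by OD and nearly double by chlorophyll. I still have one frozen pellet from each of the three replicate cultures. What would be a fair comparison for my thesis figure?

I'd use the pellets to measure glycogen per total protein, ideally with both from the same lysate. Chlorophyll is unsuitable because the mutant has less of it, which inflates the difference, and OD730 is uncertain because cell size changes light scattering.

Resuspend each pellet in a known volume, say 0.5 to 1 mL, of cold buffer, and save a little for cell counts if the cells are intact. Bead-beat the rest, checking breakage in both strains under the microscope. Split the lysate before spinning, since glycogen can sediment with debris. Run your usual glycogen assay on one part and a BCA or Lowry assay with SDS on another, in technical duplicate. Practise on spare cells first.

Protein can shift too, especially if the mutant has lost phycobilisomes, so compare protein per OD between strains. If it's similar, your 40% should hold. If it's clearly lower in the mutant, confirm against dry weight, the best biomass measure, using about 20 to 50 mL of fresh culture on preweighed filters. Harvest at the same density and time of day, as glycogen varies with both.

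Plot µg glycogen per mg protein, showing all three cultures and their mean, and put the OD version, chlorophyll and cell sizes alongside. Glycogen per cell is a useful extra, but bigger cells can hold more without being richer in it.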